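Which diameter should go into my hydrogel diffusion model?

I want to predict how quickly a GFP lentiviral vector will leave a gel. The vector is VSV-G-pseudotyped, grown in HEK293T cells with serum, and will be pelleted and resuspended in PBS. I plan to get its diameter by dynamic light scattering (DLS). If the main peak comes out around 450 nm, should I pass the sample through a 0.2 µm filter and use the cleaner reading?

Best answer: Use an unfiltered reading. This vector clusters at 400-500 nm when serum protein is scarce relative to virus, so filtering discards vector and hides what you would actually load.

Dilute aliquots tenfold in calcium-free PBS, with and without 10% fetal bovine serum, which disperses clusters. Measure both promptly against matching blanks, before and after 0.2 µm filtration, at fixed attenuation and position. If serum largely removes the peak and the signal above the blank survives filtration, model your PBS stock as containing clusters of the measured size.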